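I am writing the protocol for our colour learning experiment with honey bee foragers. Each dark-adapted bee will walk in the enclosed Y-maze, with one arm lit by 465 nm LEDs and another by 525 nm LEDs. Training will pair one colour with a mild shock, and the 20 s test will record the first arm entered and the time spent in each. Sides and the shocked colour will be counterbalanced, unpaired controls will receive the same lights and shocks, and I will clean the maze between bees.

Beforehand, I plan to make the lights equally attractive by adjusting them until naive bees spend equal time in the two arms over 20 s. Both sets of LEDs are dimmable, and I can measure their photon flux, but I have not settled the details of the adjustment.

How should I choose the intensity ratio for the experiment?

Your lights will be changing the bees' eyes while the bees learn about them. A naive bee comes out of darkness highly sensitive, whereas a trained bee reaches the test after repeated illumination. The 525 nm light mainly drives her green receptors, while 465 nm drives both blue and green receptors, so there is no reason to expect the two responses to adapt equally. Her urge to walk towards light may change with exposure too. A ratio that balances her first 20 seconds could therefore be unbalanced when you actually test her.

That would not by itself fake learning, because your unpaired controls receive the same lights and shocks. It could, though, leave one colour so strongly favoured that learning looks much larger in one direction than the other. Counterbalancing would reveal that asymmetry without restoring the lost sensitivity. Side preferences and scent trails worry me less, since you swap sides and clean the maze.

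You are right to match by behaviour, as equal photon flux need not be equally attractive. But consider how the dimmer works. Many pulse the LEDs, and bees can resolve flicker at a couple of hundred hertz, so dimming one colour could give it an extra cue. Steady current avoids this. Warmth is unlikely to matter much at modest output over such short trials.

So calibrate on bees that have had the same dark adaptation, light sequence and delay as your experimental animals, with the shocks left out. Using steady current, fix green at a moderate level that gives reliable walking, and try about five blue levels in twofold steps around equal photon flux. Give each bee one ratio throughout and a single 20 s test, with sides balanced. Fit the share of time in blue against the logarithm of the ratio and take the point where it crosses one half. First entries may balance elsewhere, so judge those against the unpaired controls.

Confirm that ratio in a fresh group, then write both photon fluxes into the protocol and hold them fixed. I cannot predict how far it will differ from the naive match, but I am fairly sure it is the more useful baseline.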